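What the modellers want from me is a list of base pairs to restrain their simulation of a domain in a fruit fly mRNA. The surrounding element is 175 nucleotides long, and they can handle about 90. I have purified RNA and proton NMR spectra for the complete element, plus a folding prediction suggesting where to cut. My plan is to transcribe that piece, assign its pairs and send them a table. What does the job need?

The simulation will enforce whatever pairs I supply, so they must belong to the complete element. A sharp spectrum of the piece alone cannot establish that.

I remember that mouse AS-Uchl1 SINE B2 RNA, in the absence of magnesium, loses its native core pairing when shortened by 30 nucleotides on each side. Taking more off the 3′ side restores it, and going one nucleotide further adds non-native signals. I can't assume the fly element is so touchy, but if it is, I could carefully assign pairs that my own cuts created.

So first I'll lay the piece's imino spectrum, the signals from paired bases, over the parent's at the same temperature, buffer and concentration. I want the domain's peaks preserved and nothing new. If they disagree, I'll look for dimers by dilution and try annealing. If that changes nothing, I'll shift each boundary on its own, inward and outward, without quitting at a bad fragment.

The table will come from the first sufficiently small piece whose NOESY links between neighbouring pairs agree with the parent's.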